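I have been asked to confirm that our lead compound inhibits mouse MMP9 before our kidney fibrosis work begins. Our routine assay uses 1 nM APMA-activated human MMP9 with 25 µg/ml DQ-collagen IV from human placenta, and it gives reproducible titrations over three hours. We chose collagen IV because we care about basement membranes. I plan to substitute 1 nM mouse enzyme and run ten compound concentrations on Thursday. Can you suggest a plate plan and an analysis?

Move the titration to gelatin for both species. Mouse MMP9 reportedly does not detectably digest human DQ-collagen IV at 1 nM, even when active, so your proposed plate would probably have no signal to inhibit.

1. Activate both enzymes with APMA overnight at 37°C.
2. Run enzyme dilutions on 25 µg/ml DQ-gelatin for 30 minutes, starting around 0.25 nM human and 1 nM mouse. Select concentrations where initial rates scale with enzyme and clearly exceed the blank.
3. Test your ten doses against each enzyme, alongside solvent-only and no-enzyme wells. From the slopes, calculate percent inhibition as 100 × [1 − (inhibited − blank) / (uninhibited − blank)].
4. Reserve a few uninhibited wells for your usual collagen assay, because the evidence for the mouse failure is limited. Expect the human trace to climb and the mouse trace to track the blank.

If the mouse enzyme cleaves gelatin and the human enzyme cleaves your collagen lot, a flat mouse collagen trace is specific to that pairing. It does not tell you whether MMP9 attacks basement membranes in a living mouse kidney.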